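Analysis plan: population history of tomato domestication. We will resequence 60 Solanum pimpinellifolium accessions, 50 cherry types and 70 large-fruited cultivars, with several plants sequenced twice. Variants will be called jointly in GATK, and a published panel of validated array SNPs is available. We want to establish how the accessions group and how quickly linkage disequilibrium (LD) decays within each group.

**Approach.** We will run variant quality score recalibration (VQSR) with markers that have first passed hard filters in our own data. The customary choice is the entire validated panel, but roughly a tenth of such markers can fail those filters, and using them all yields a noisier SNP set about a quarter larger.

For at least part of a chromosome in wild and domesticated tomato, the recipe below tracks a deeply sequenced, hard-filtered benchmark better than either uncleaned training or hard filtering alone. The advantage lies in the clusters and LD decay of SNPs that the methods treat differently. Most SNPs are shared, so we will not claim that clustering of the full callset improves.

**Procedure.**

1. We will extract the panel sites from the raw joint calls and discard each one with QD < 2, FS > 60, MQ < 40 or SOR > 3. Array validation will not exempt a site.
2. The remaining markers will form the training and truth resource, with a prior of 95% (Phred 13).
3. We will fit the SNP model on DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
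4. We will apply it to the unfiltered callset at 99.9% sensitivity.

**Protecting wild diversity.** Losing real wild variants would distort our account of domestication. We will therefore fit a second model on the entire panel, with the same prior and tranche. SNPs unique to that run will be matched to shared SNPs by allele frequency and missingness, then compared for concordance between the duplicated plants.

**Decision rule.** Numerous, equally concordant extras will be retained if independent genotyping confirms a handful, chosen mainly from divergent S. pimpinellifolium accessions. If the extras are few or less concordant, all historical inference will use the callset from the cleaned markers.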